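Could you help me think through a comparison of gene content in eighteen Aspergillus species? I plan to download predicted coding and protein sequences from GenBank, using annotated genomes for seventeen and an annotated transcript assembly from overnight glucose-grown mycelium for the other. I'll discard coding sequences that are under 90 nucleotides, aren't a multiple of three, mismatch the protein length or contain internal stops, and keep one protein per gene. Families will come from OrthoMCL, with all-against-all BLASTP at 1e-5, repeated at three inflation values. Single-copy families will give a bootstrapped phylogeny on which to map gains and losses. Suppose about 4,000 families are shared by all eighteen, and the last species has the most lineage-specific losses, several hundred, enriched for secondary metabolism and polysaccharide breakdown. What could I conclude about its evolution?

Let's start with what an absence means in each input. For seventeen species, it means no gene was annotated in the genome. Assembly gaps and missed gene models will create some false absences and trim our shared set, but in reasonable genomes these should be mostly scattered.

For the eighteenth, absence means no usable transcript was recovered from overnight mycelium on glucose. Glucose represses many polysaccharide-degrading enzymes through CreA, and most secondary metabolite clusters are silent or weakly expressed in young cultures. Our filters may then discard partial transcripts too. With roughly ten thousand or more genes in a typical Aspergillus, we could easily miss a thousand, enough to explain several hundred apparent losses in exactly these categories. Changing inflation values or bootstrapping the tree cannot restore them.

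So we can't conclude that this species has shed metabolic capacity. The likeliest explanation is that the genes are present but unexpressed. Its phylogenetic placement is probably usable, while 4,000 shared families is probably an underestimate.

We should map gains and losses using the seventeen genomes, scoring the last species' absences as unknown. To claim real losses, we need its genome, searched directly for the missing genes and their flanking regions.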